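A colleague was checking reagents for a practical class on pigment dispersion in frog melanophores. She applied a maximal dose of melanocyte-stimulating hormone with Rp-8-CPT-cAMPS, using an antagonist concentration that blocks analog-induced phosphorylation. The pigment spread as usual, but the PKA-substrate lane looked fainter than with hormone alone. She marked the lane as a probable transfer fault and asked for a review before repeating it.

Keep the lane if its total-protein stain is sound. Partial fading is the expected effect of this antagonist on hormone-driven phosphorylation, even with full dispersion. Moving pigment may take only a little of the cell's PKA activity, whereas the lane reflects many substrates and pools.

Score the loss as 1 − (hormone-induced increase with antagonist)/(hormone-induced increase alone). Then measure dispersion over a complete hormone dilution series with and without antagonist, because the top dose can conceal a rightward shift. The supporting evidence comes from smooth muscle, which makes that check important in melanophores.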